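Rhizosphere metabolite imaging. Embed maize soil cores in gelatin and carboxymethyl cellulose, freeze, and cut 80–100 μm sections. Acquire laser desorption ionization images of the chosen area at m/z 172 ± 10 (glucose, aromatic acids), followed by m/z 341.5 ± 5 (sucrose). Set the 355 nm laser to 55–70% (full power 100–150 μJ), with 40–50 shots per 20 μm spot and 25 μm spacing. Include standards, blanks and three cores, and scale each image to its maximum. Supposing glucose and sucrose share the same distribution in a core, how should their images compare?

Let's draw one pixel and visit it twice. On the first pass we collect deprotonated glucose near m/z 179, and on the second we collect sucrose near 341, so both fall inside their windows. But the laser acts on everything in the spot whichever ions we collect, and a 20 μm spot at 25 μm spacing covers about half the area. Could the first pass use up the sucrose?

We are delivering nominally 55–105 μJ per shot, so some ablation is likely. However, we have 80–100 μm of material, with sugar through its depth. If we allow, very roughly, a few tenths of a micrometre per shot, 40–50 shots remove around 10–20 μm and expose more sample underneath. The sugars themselves barely absorb at 355 nm, so damage should stay near the absorbing surfaces. We may well lose some intensity, but we then scale each image to its own maximum, and even a uniform halving would disappear. To change the pattern, the loss would have to push sucrose down to the noise or differ strongly between regions. That is possible locally, but unlikely to dominate in sections this thick.

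We should also ask whether the two signals respond differently to their surroundings. Root, minerals and embedding medium give different ion yields, so neither image is a direct concentration map. Still, these are chemically similar sugars in the same pixels, and they should be affected broadly alike. Any sucrose fragmenting into the hexose channel would follow the distribution we have already supposed they share.

We should therefore see closely similar scaled images, with the same hotspots and gradients, although the weaker signal will look grainier and fade into background sooner. Equal colours will not mean equal concentrations. Reversing the scan order on an adjacent section would readily check any local mismatch.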